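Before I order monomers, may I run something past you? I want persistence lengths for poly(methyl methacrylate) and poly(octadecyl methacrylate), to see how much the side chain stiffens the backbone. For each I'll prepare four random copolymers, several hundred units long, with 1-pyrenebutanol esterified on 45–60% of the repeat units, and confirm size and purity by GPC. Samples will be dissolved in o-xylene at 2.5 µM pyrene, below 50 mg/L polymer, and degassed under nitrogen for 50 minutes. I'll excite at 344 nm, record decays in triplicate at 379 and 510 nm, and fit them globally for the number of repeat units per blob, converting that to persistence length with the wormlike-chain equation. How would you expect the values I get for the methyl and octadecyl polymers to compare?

Following the pyrene from the monomer feed onward, my first concern is what polymer you will have made. At 45–60% labelling, about half the side chains are pyrenebutyl groups. The methyl polymer gains a great deal of bulk, while the octadecyl polymer loses about half its long chains. The label would need to be a small minority for either backbone to represent its homopolymer, so this substitution removes much of the contrast you want. GPC could look perfectly good regardless.

Dissolution and degassing should lose little. At 2.5 µM pyrene, encounters between chains are negligible, but dilution cannot separate pyrenes attached to the same chain.

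That matters once you excite them. The blob model needs an excited pyrene to explore a stretch of chain containing only a few partners, so that the decay reveals both their number and the encounter rate. With blobs of roughly 10–60 units, you would have about 5–35 pyrenes per blob, and most labels would have another on an adjacent unit. Excitation will go largely into preassociated pyrenes or almost immediate excimer formation. The 379 nm decay will be weak and very fast, with a tail overrepresenting rare isolated labels or free pyrene, and the 510 nm signal will show little resolvable rise. A global fit may still converge, but its blob size will not report backbone flexibility.

I would therefore expect unreliable apparent persistence lengths, probably much closer together than the true values, with no trustworthy ordering. Order for roughly 2–8 mol% pyrene instead, using four contents per polymer, plus a sample below 1% for the unquenched lifetime. Check that blob size stays constant across each series. With that change, the octadecyl polymer should give the smaller blob and the longer persistence length, roughly 2 nm against something nearer 0.5–1 nm for the methyl polymer.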